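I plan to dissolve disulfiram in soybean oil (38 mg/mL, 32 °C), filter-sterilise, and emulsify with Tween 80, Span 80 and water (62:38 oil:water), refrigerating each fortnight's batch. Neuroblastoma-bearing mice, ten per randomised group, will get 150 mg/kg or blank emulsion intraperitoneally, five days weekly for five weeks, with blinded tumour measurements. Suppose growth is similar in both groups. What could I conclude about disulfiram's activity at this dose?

Let's follow the drug from vial to mouse. With 62% oil, we have about 24 mg/mL overall, so a 20 g mouse needs 3 mg in roughly 0.13 mL. That volume is reasonable if the drug stays evenly distributed.

But we dissolve at 32 °C and store near 4 °C. A concentration of 38 mg/mL is probably near saturation in warm oil, and that much cooling could cut solubility roughly two- to threefold. The water holds at most about 0.2 mg/mL, and the surfactants are unlikely to absorb the excess. So perhaps half the drug could crystallise, with a fortnight available for a process that often takes hours to days.

Would we still inject it? Fine, resuspended crystals might reach the mouse, but larger ones settle, stick or block needles, all hidden by the milky emulsion. Brief warming may not redissolve them, and injected crystals would be absorbed differently.

We could therefore conclude only that this preparation, as stored, did not detectably slow growth. We could not call disulfiram inactive at 150 mg/kg, because the delivered dose may be substantially lower. We should check stored emulsion by polarised microscopy and assay syringe-delivered drug on days 0, 7 and 14. If it falls, we should prepare doses fresh or stay below the cold solubility limit, then confirm exposure through plasma metabolites.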